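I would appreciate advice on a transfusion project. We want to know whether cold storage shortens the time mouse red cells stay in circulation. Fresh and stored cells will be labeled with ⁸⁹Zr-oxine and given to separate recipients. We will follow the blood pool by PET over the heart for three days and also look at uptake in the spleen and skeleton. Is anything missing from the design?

You need a way to clear zirconium freed when cells are destroyed. Otherwise it adds to blood activity and collects in bone, overstating survival and suggesting marrow uptake. A lysed-cell group only makes that error visible.

Treat both sets of recipients with intramuscular deferoxamine (50 mg/kg) thirty minutes ahead of transfusion, then three times each day while scanning continues. Retain an untreated comparison group. Most loose metal should be excreted, with intact cells apparently unaffected, though you should confirm retention in your red cells and check that iron chelation does not change their clearance.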